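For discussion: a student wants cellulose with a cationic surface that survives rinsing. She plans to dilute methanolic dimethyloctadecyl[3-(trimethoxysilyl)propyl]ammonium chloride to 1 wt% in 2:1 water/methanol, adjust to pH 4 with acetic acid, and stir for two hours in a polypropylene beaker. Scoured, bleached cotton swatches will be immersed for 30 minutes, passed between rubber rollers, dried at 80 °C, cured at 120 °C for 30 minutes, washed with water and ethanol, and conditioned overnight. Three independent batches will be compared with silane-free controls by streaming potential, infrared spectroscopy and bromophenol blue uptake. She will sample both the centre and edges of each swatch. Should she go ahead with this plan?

The silane must hydrolyse, remain dispersed, reach the fibres and then condense into a layer that withstands washing. Premature condensation could waste it in the bath, but pH 4 favours hydrolysis while keeping condensation slow, and two hours at 1 wt% is reasonable. The charged head group and methanol help keep it dispersed, while polypropylene avoids the reactive surface that glass would offer.

The rollers remove excess liquid, but the cationic silane adsorbs to cotton, and the retained liquor deposits more as it dries. Migration during drying could concentrate material at the edges, which the centre and edge samples would reveal. Curing at 120 °C promotes siloxane crosslinking and some bonding to cellulose, and should be too mild and brief to destroy much quaternary ammonium. Acetic acid is weak and volatile, so serious fibre damage is unlikely.

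A more relevant concern is that loosely adsorbed silane could imitate a fixed coating. Washing with both water and ethanol before measurement should remove most of it. Although silicon–oxygen–carbon bonds can hydrolyse, retention also comes from the crosslinked, poorly soluble network. That should suffice for rinsing, even though it would not establish resistance to repeated alkaline laundering.

The measurements cover one another's weaknesses. Cellulose obscures the siloxane infrared region, but the octadecyl chain should add methylene bands near 2920 and 2850 per centimetre. Bromophenol blue reports accessible cationic sites, with the silane-free controls accounting for background retention. Hydrophobic binding could contribute to dye uptake, but streaming potential independently tests the sign of the surface charge, and the quaternary group cannot lose its charge through deprotonation.

She should go ahead as planned. None of these risks appears large enough to justify a change, and the procedure is very likely to produce a detectable cationic surface that survives ordinary rinsing.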